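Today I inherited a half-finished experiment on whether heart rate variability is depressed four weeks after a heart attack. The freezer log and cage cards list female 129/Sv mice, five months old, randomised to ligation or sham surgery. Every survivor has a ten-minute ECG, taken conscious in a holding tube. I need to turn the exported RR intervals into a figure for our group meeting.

Tube recordings can hide an infarct's effect when the mice are C57BL/6, whose variability is already near the bottom. The remedy there is a background chosen for its restrained baseline, such as C57BL/6 × 129 F1, which starts three- to fourfold higher and loses around 60–80%, although only about half survive infarction.

Mine are 129/Sv, themselves a high-variability background, so that concern does not apply. I'll calculate SDRR and RMSSD, compare the groups normally and report deaths. Since laboratories disagree on these effects, I'll check our sham values while plotting.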